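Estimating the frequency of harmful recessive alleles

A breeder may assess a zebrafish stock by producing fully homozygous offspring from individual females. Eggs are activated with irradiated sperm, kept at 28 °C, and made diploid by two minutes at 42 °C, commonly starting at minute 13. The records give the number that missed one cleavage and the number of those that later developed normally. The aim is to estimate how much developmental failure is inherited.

Attributing every failure to genes overstates the burden, because successfully doubled embryos can still be injured by heat. The injury depends on stage. It is lowest for about two minutes between pronuclear fusion and first prophase, near minute 18, which the traditional 13- and 22-minute starts both miss. Since this timing has had little replication, first shock sibling groups at two-minute steps around 18 and compare swim bladder inflation. Siblings draw on the same maternal alleles, so consistent differences reflect treatment. Assess the stock at the best-tolerated time, treating the remaining failure as an upper bound on inherited damage.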